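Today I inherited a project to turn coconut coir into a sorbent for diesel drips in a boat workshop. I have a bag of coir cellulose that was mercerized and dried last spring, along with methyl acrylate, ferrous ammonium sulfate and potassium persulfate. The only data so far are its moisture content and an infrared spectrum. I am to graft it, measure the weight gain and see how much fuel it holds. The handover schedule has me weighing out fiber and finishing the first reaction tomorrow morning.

The schedule needs an extra day at the front. This coir has been dry for months, and drying probably shuts the pores through which reagents reach the grafting sites. If I react it immediately, I could get next to no polymer on it and then waste a week on degassing. A sorbent needs heavy grafting, since lightly grafted fiber may hold essentially no diesel. I will work in this order.

1. I will start 0.5 g portions, on a dry basis, stirring slowly in 100 mL of water each, and give them 24 hours at room temperature. This is the step I cannot afford to drop.
2. Each portion will stay in its water, in a flask under a condenser in the fume hood. Air is acceptable there, whereas an open beaker would lose monomer.
3. I will warm to 40 °C and stir in equimolar iron salt and persulfate for 10–15 minutes, trying a few millimolar first.
4. I will feed in distilled monomer slowly to 0.24 mol/L and allow two hours at 55–65 °C.
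5. I will wash with water, Soxhlet-extract with acetone for 72 hours, dry and weigh, then extract again to make sure the mass holds.
6. I will report 100 × (extracted dry mass − initial dry mass) / initial dry mass. I also want growth at 1735 cm⁻¹ against the existing spectrum, because hemicellulose alone can give that band.
7. I will measure grams of diesel retained per gram of product.

The recipe has thin support and comes from citrus cellulose, so coir may behave differently. Replicate unsoaked controls and progressively longer soaks will show me where the benefit ends. If well-soaked coir grafts poorly, I will verify the temperature, persulfate dose, reaction time and water volume before trying nitrogen. I will not assume that cutting the iron helps.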